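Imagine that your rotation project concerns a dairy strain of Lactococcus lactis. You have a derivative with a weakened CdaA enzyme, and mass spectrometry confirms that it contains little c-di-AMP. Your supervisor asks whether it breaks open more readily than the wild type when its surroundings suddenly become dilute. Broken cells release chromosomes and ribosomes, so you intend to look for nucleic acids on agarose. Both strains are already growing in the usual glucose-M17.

Which step do you think matters most here? It is your choice of the last broth the cells grow in. A mutant taken from glucose-M17 or heart infusion may hold together in water, while the same mutant raised in plain glucose-yeast extract broth, GY, lyses readily. Salting the broth to be kind to it also hides the weakness, and washing does not undo that. We think growth conditions fix the turgor at the moment of shock.

So raise your starters in glucose-M17, at 30°C without shaking, adding salt only if the strain requires it. Then make GY from 13.3 g of yeast extract, 13.3 g of glucose and 10 mL of 0.1 M K2HPO4 per liter. Leave out NaCl. Transfer both strains at one part in a hundred to limit carryover. Alongside them, grow the mutant with 0.05, 0.1, 0.15 and 0.2 M NaCl as your rescue controls. Should it refuse to grow unsalted, give both strains the least salt that works.

At an OD600 near 0.5, spin 1.5 mL for three minutes at 12,000 × g. Wash once in 0.1 M K2HPO4, brought to pH 6.5 with phosphoric acid and containing 10 mM MgSO4. Wash again in a tenfold dilution of it, spinning one minute each time. Now resuspend in 100 µL of pure water and, within a minute, centrifuge for three minutes at 17,000 × g. Put 20 µL of the supernatant on your gel.

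You should see heavier genomic DNA and rRNA bands from the mutant, and lighter ones where it grew with salt. What if nothing appears? Check whether the cells already burst in the washes, and try a different medium.

Finally, claim no fold difference from these gels. The evidence is narrow, turgor is an inference, and we do not know which feature of GY matters. Compare broths with your own strain first, especially if you move to a complete knockout.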